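Dear colleague,

An expectation formed on one kind of cell makes other kinds seem more like it than they are. Borrow replication speeds from other bacteria, and you expect few half-copied chromosomes in a slow grower. But its replication is probably slow too, so a single insert near the origin, counted against a distant gene, can look duplicated. Your proposal has something of this about it.

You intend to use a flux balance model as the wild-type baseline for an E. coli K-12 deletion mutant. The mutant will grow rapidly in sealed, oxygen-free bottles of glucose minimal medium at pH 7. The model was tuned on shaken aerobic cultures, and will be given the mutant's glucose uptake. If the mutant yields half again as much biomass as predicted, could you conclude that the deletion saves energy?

Your borrowed speed is the model's ATP maintenance, and your false duplication would be the energy saving. An aerobic charge can depress predicted anaerobic growth by a third to a half, so an ordinary strain could beat your baseline that handsomely.

Maintenance totals about 70 mmol ATP/gDW/h in fast aerobic growth, whereas anaerobically it stays near 20 across growth rates. Not every laboratory finds this, so check with the parent strain. Measure its anaerobic growth, uptake and secretion at several growth rates, fit maintenance against growth rate, and replace both the slope and the intercept before judging your mutant.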